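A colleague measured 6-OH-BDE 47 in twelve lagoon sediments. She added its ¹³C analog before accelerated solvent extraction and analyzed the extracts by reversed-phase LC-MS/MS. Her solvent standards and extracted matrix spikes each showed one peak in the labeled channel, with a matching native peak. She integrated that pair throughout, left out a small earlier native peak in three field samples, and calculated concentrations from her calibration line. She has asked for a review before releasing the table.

Her integration is appropriate. An earlier peak deserves inclusion when it comes from the analyte itself, as happens with 6'-OH-BDE 100. That congener and its label both convert into an unidentified OH-pentaBDE, particularly during accelerated solvent extraction. Extracted spikes then show an earlier product in both channels, and the two areas are summed in each before taking the ratio.

She measured a different congener, however, and her extracted spikes contain just one labeled peak. The label went through the whole procedure without showing such a product. The early native peak in three samples therefore gives no reason to sum. It may be another isomer, and counting it would inflate those results.

She should keep R = native area/labeled area for the matching pair and calculate C = [(R − b)/a] × M/W. Here a and b are the calibration slope and intercept, M is the added label in ng, and W is dry mass in g. Once the routine confirmation-transition, blank and spike checks pass, she can release the table with its recoveries.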